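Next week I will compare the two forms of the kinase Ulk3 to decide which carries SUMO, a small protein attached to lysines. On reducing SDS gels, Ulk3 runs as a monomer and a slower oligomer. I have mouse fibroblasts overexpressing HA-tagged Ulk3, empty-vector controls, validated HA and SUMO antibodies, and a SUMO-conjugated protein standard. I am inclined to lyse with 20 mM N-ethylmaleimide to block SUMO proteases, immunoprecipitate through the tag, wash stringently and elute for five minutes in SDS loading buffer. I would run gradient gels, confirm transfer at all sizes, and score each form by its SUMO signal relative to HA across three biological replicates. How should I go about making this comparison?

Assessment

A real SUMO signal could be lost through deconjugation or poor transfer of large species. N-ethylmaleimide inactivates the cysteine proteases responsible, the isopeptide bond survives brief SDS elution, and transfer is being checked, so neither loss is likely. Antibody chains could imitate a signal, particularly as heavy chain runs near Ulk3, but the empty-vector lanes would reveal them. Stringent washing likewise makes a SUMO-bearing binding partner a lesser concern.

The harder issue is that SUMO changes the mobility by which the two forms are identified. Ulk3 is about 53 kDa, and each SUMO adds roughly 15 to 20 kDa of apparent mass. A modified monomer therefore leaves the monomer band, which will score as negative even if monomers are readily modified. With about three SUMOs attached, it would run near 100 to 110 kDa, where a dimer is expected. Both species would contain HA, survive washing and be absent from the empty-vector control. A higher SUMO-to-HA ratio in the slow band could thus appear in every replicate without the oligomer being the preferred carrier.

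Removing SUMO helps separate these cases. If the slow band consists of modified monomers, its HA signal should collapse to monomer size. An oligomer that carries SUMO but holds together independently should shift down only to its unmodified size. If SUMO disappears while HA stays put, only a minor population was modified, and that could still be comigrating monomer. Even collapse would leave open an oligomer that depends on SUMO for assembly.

All of these readings assume that the antibody can see SUMO wherever it is. Yet if the slow band is a true oligomer, it has resisted the very treatment meant to unfold it. Could its remaining structure cover the modification? Detecting HA shows only that the tag is exposed.

I could not predict the outcome from the facts given. It is an empirical matter that such assemblies sometimes give no SUMO signal until they are taken apart, although few proteins underpin that knowledge. Probing the released subunits would expose the problem.

Prepare matched portions of each immunoprecipitate, eluting one briefly and holding the others in reducing 2× SDS loading buffer for increasing times. Blot for HA and SUMO, and look for modified monomer that emerges as the slow band fades. Monomers bearing several SUMOs should keep their size, so this also addresses comigration. Accept a negative only if the lost oligomer is recovered as monomer and the SUMO standard is detected. I am reasonably confident in the method, without predicting which form carries more.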